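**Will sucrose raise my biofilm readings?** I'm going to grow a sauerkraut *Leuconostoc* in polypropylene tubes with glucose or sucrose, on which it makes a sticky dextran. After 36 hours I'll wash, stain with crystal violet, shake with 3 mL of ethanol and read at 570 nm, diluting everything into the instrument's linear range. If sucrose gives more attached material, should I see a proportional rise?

**Best answer.** Saturating the detector is the usual worry, but your dilutions take care of that.

I'd look at your use of one solvent on two chemically different layers. A solvent that empties one material can leave another loaded, and then the extracts no longer track the original amounts. In milk testing, fluorinated pollutants stay on ion-exchange cartridges during an organic wash, yet acetone removes them from amine-coated particles, probably because they are held differently. Assume that the two behave alike and you analyse the wrong fraction.

Your two materials are the layers with and without dextran. If the sticky one holds its stain more tightly, the rise will be too small or absent, and you might decide that sucrose does nothing. I don't know that dextran does this, so treat it as a possibility to test.

What is established, in pseudomonads, is that ethanol can leave more crystal violet in one treatment group than another, hiding a real difference behind consistent readings. After an hour's elution, drain your tubes and look at them against white paper. Whatever you see, add 3 mL of 10% acetic acid to all of them, leave for an hour, and read at 570 nm with an acid blank. Extra dye from the sucrose tubes would be staining that your first comparison missed, so report both extracts.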